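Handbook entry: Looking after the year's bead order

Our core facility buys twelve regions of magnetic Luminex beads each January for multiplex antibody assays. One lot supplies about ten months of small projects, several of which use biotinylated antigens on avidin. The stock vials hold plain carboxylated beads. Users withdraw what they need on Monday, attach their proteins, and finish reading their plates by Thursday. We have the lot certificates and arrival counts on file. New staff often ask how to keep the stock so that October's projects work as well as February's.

1. Confirm from the label that the vial contains uncoupled beads. Storage drift arises when beads carry antigen through weeks of refrigeration, because less stable proteins, especially biotinylated ones on avidin, can give rising or falling signals. Such batches belong at −80°C in single-run aliquots. Our stock has no antigen on it, so ordinary storage is right.
2. Refrigerate the vials at 4°C, as the manufacturer directs. Freezing would offer no benefit to bare beads.
3. Keep them in a closed box, because light bleaches the dyes that identify each region.
4. Check the expiry date and resuspend thoroughly before each withdrawal. Beads settle, and an unmixed vial delivers the wrong number.
5. Date each coupled preparation and keep it dark in the refrigerator until Thursday. Those few days fall well within the practical limit of about a month for coupled beads.
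6. Include freshly thawed control serum on each plate, since a poor coupling or a pipetting error can happen with beads of any age.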